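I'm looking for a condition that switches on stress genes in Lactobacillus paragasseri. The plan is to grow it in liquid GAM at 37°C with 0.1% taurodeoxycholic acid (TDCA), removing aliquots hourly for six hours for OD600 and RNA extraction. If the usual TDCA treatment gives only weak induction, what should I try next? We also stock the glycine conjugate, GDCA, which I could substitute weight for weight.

A weight-for-weight swap assumes that a similar compound will leave the medium just as easy to handle. Chemical resemblance can't promise that. If a substitute makes a culture thicken over time, everything that depends on taking a uniform aliquot becomes unreliable, although the first samples look normal.

For you, that means both the OD600 readings and the cells collected for RNA. You could lose the later harvests, or attribute a change in expression to bile when the cells' physical surroundings had changed too. There is no telling which way the numbers would shift.

GDCA is worth trying, since it can be more inhibitory, but use 0.05%. At 0.1% it can gradually turn liquid GAM cultures into a solid, whereas TDCA, built on the same deoxycholate core, stays usable at that level. The difference is unexplained and rests on slight evidence.

The lower dose allows a six-hour time course, though whether it induces your genes remains to be seen. Before committing extraction reagents, incubate it for the full period with and without your strain, and tilt and pipette the tubes every hour. If they thicken, go lower and test again. Harvest RNA only under a condition that remains fluid to the end.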